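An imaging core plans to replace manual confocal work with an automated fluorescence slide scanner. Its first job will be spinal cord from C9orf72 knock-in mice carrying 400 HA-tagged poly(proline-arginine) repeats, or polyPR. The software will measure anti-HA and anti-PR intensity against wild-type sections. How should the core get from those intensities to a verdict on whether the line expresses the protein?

Fluorescence records only protein that antibodies bind in visible amounts. In this design, polyPR can escape both stains even though the mice express it and lose motor neurons. Whether antibodies miss its native shape or it is too scarce or diffuse remains unsettled.

Background intensity therefore cannot establish absence, and automating the imaging does not change that logic. A second measurement is needed. Run an anti-PR sandwich immunoassay on unfixed tissue denatured in RIPA with 2% SDS, against wild-type and poly(glycine-arginine) lysates. If only the lysate is positive, report expression with unknown localization and keep the line.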